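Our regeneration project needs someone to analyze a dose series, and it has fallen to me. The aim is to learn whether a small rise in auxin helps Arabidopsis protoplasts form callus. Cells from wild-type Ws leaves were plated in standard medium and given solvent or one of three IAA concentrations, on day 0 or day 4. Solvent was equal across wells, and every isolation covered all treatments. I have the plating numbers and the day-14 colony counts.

Most people would start by comparing each dose with its solvent control, and here that is right. I would hesitate if the extra auxin came from an inducible biosynthesis gene. Such a construct can leak enough to promote callus without inducer, which hides the benefit inside the control and calls for identically treated wild type at every dose. These cells are already wild type, however, and the extra auxin comes from a pipette. There is no construct to leak. Native auxin and the medium's hormones belong to the baseline I want to measure against.

I will divide colonies by cells plated, average any subsamples within wells, and fit dose, day and their interaction with isolation as a block. Each IAA concentration gets compared with solvent added on the same day, with adjustment for multiple comparisons. I will keep dose categorical because the response may rise and then fall, and report the differences with confidence intervals for both days. No additional control genotype is needed.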